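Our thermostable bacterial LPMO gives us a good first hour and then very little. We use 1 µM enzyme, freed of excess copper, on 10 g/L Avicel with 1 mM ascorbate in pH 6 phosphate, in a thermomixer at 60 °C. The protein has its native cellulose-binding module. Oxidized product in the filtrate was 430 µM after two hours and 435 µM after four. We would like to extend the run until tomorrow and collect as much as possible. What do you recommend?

Most people would add new ascorbate along with new enzyme, reasoning that no ascorbate could last four hours in air at 60 °C. However, enough reducing power can remain for enzyme alone to restart the reaction. Even a thermostable LPMO can stop early, probably from oxidative self-damage. A second dose of ascorbate can then cost you product, most likely because it supplies more peroxide than the fresh enzyme can safely use.

Your likely best addition is therefore 1 µM copper-loaded LPMO and nothing else. Evidence at 60 °C is thin, and enzymes differ in their sensitivity, so use tonight to confirm it.

1. Check the balance. Your two readings establish a plateau, and 435 µM divided by 1,000 µM is about 0.44. Exhaustion through cleavage would give nearly one. The binding module favors release of products at this loading, but some stay on the solid, and side reactions also use ascorbate, so treat the ratio as a clue.
2. Resuspend the Avicel and distribute the mixture equally among five tubes.
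3. Add nothing to A, 1 µM LPMO to B, 1 mM ascorbate to C, both to D, and 10 g/L Avicel with 1 mM ascorbate to E. Record the added volumes.
4. Return the tubes to the thermomixer for about 20 hours.
5. Filter, digest the soluble material with an endoglucanase, and determine the oxidized dimers and trimers by chromatography.
6. Adjust for dilution and calculate each gain over A.

If B gains while C and E stay flat, the original enzyme was inactive and both reductant and substrate were still available. The comparison between B and D then decides your protocol: ascorbate belongs in the top-up only if D is higher. Run the test again before another round, because repeated enzyme additions will eventually drain the reductant.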